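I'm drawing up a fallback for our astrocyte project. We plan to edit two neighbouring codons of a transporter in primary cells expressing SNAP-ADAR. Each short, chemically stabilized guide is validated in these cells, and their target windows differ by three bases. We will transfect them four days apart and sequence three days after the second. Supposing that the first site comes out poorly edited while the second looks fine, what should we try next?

Before lengthening the gap, examine why it is there. You are separating two treatments because they act at the same address. Separation buys little if each treatment only touches its target briefly and leaves a change behind. It also has a price whenever targets are continually replaced, since the earlier change is gradually diluted by new, untouched molecules.

SNAP-ADAR guides probably release their transcript after editing it, and a later guide cannot undo that edit. Your first site, however, would be read a full week after its guide was delivered. A weak signal could simply reflect waning guide activity and RNA turnover. Blaming competition would lead you to wait longer still, or to abandon a good guide. For astrocytes this remains a suspicion, as the little direct evidence on overlapping guides comes from HeLa cells.

Try removing the gap. Short guides with overlapping sites need not hinder each other, so combine yours in one transfection at their validated doses and harvest after two days. Test each alone too, and with a non-overlapping, enzyme-recruiting guide that matches the mixture's total dose. If sharing works, both sites should hold their yields. Losses with any partner call for dose titration, whereas a loss only with the neighbour would make a dual-site guide worth exploring.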